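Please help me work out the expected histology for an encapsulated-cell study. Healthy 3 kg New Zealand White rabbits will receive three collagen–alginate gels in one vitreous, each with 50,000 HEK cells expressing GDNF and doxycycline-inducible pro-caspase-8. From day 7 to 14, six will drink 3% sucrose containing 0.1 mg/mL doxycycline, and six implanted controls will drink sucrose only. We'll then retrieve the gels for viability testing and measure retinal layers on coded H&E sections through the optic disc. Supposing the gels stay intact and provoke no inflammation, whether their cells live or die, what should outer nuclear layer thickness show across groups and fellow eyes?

Outer nuclear layer thickness mainly reflects how many photoreceptor nuclei are present and how tightly they are packed. Your rabbits have mature, healthy retinas, so GDNF has no appreciable degeneration to prevent and will not generate new photoreceptors. Gels secreting nothing at all should give the same thickness, and withdrawing the extra GDNF after a week should not cause photoreceptors to die.

One uncertainty is whether enough doxycycline reaches the vitreous. Drinking roughly 150 to 300 mL daily gives about 5 to 10 mg/kg, and limited absorption and ocular penetration could leave the switch incompletely activated. That matters for gel viability, but it would not change thickness, given your assumption that living and dying cells both remain contained without inflammation.

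Section position and angle could also create apparent differences, since the rabbit retina varies around the visual streak and oblique cuts look thicker. Measuring at matched distances from the disc and checking nuclear row counts should keep this small, and there is no reason for it to follow treatment.

You should expect essentially the same normal outer nuclear layer thickness in doxycycline-treated implanted eyes, sucrose-only implanted eyes and the fellow eyes of both groups. That would support retinal tolerability over two weeks. Evidence that the kill switch worked must come from the retrieved gels, because the histology should look the same either way.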